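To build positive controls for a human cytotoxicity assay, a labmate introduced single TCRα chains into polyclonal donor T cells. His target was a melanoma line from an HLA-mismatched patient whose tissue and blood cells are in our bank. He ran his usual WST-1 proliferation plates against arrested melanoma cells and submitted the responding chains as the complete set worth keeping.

His set may be incomplete, because T cells that lyse melanoma need not measurably expand against it. He should screen in parallel against the patient's arrested blood mononuclear cells, which supply antigen-presenting cells with the tumor's HLA type. Any chain exceeding its controls in either screen should enter a killing assay, and specific melanoma lysis should settle the selection. With mouse cells, omitting MHC-matched splenocytes can cost about half the killers. That figure is tentative and human blood is an extrapolation, so he should count how many blood-only hits actually kill.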